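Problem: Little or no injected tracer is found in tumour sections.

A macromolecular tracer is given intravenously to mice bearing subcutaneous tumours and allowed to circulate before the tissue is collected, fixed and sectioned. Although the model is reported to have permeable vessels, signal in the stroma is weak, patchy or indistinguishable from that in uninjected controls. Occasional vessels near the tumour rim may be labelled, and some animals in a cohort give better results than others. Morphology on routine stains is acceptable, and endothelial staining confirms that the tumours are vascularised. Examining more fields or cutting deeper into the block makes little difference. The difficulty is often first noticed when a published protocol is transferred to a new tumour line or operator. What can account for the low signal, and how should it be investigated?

The likeliest causes are failed intravenous delivery and tracer washout during processing, followed by poor tumour perfusion.

Check delivery first, since results vary between animals. Measure tracer in plasma a few minutes after injection. Low levels call for tail warming and a catheter, or retro-orbital injection.

If delivery is good, compare routine sections with snap-frozen, unwashed sections from the same tumour. Signal only in the latter indicates washout, so use a lysine-fixable dextran, preferably far-red to reduce autofluorescence.

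If both are weak, inject labelled tomato lectin five minutes before collection, since endothelial staining does not demonstrate flow. Labelling confined to the rim indicates poor perfusion, so try smaller tumours, around 100 to 300 mm³. If vessels are perfused, try a smaller tracer or longer circulation alongside a known leaky line, as this tumour may simply be less permeable.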